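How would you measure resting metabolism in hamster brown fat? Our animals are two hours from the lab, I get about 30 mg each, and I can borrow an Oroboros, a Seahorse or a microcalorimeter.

I'd use the Oroboros on intact, finely cut tissue, since it needs little material and lets you control oxygen. If possible, move the hamsters a week ahead and dissect beside the instrument. Otherwise, transport 10 to 15 mg pieces at 37 °C in HEPES-buffered DMEM with 1% BSA, and keep the delay identical. Hours on ice can depress resting heat output in mouse brown fat, even after rewarming. Hamster respiration after two hours may differ, so pilot fresh against warm and chilled tissue. Compare resting rates, since stimulated output can look normal despite a depressed baseline.

- Cut fragments under 1 mm, blot, and weigh 2 to 4 mg per 2 mL chamber, in duplicate. Freeze the remainder for protein and citrate synthase.
- Run at 37 °C in Krebs-Ringer HEPES, pH 7.4, with 5 to 10 mM glucose and 2% fatty-acid-free BSA, which binds fatty acids that would activate UCP1.
- Keep oxygen around 250 to 400 µM, with background calibration over that range.
- Allow 20 to 30 minutes to settle, then take a ten-minute plateau as resting respiration.
- Add 1 µM norepinephrine to check viability, then rotenone and antimycin A to subtract nonmitochondrial consumption.

Avoid permeabilising, which removes the cell's control of resting rate. Match housing temperature and photoperiod too, as both affect hamster brown fat.

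The microcalorimeter is better if you need heat itself or recordings over hours, using 5 to 10 mg pieces. The Seahorse suits many treatments in parallel, but its tiny pieces vary, so allow about five wells per condition.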